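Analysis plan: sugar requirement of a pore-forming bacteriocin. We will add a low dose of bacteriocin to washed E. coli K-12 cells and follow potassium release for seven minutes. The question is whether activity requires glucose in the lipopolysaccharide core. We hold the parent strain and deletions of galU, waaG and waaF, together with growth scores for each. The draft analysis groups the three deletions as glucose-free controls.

The deletions will be analysed separately. Losing waaG or waaF blocks glucose attachment, whereas losing galU cuts precursor supply and may leave enough receptor for nearly normal efflux, as happens with colicin N. Pooling could therefore make glucose look dispensable.

Growth scores can overstate or understate efflux, so we will pilot every strain at our dose and duration. A transferase deletion will qualify as a negative control only if it matches its untreated trace in at least three independent runs. If ΔgalU responds, we will compare it with ΔwaaG and examine its lipopolysaccharide for residual glucose.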